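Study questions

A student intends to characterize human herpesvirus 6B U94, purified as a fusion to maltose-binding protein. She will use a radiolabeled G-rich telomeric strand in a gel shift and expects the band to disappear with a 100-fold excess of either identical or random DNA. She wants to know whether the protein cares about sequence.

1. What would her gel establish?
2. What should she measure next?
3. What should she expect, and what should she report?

Answer 1. A shifted band forms when protein holds labeled DNA, and it fades when unlabeled DNA takes up that protein. Even a weak competitor can do this if there is enough of it. Her gel would establish DNA binding but leave sequence preference unsettled.

Answer 2. She should compare affinities for both strands, the duplex, and scrambled DNAs of equal length and composition. For surface plasmon resonance, she can immobilize about 60 response units of each biotinylated DNA and inject a blank and twofold protein steps from 50 to 800 nM in buffer with 0.1 M NaCl. She should adjust that range to bracket each dissociation constant, fit the binding curves, and test the tag alone.

Answer 3. Measured this way, the protein binds both repeat strands, prefers the C-rich one roughly 100-fold, and shows no detectable binding to a scrambled strand. The assay conditions differ, and the cause of the disagreement is unknown. She should report apparent affinity ratios with their conditions, give a lower bound on the dissociation constant for undetectable binding, and avoid calling U94 nonspecific from her gel.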